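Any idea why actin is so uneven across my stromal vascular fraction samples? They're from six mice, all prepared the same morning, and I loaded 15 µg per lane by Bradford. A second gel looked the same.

My best bet is that your 15 µg includes varying amounts of protein from outside the stromal cells, mainly BSA from the digestion buffer and hemoglobin from red cells. SVF pellets are small, so a little carryover can dominate a Bradford. The matching second gel makes loading slips or uneven transfer unlikely.

Stain the membrane with Ponceau, or run a Coomassie gel if you blocked with BSA. A heavy band near 66 kDa in the weak actin lanes means albumin, which two or three washes in protein-free PBS should fix. A strong band around 15 kDa, or pink lysate, points to hemoglobin. For that, add two to three minutes in ACK buffer before those washes.

If whole lanes are faint, suspect lipid or detergent interfering with the Bradford. Clear the lysates again and remeasure by BCA, with standards in the same buffer. If the lanes match and only actin varies, look for smaller actin fragments, which would call for better removal of collagenase and fresh protease inhibitors.

You can probably rescue these samples by normalizing to the stain with the albumin and hemoglobin regions excluded. Next time, move the cells to a fresh tube for the last wash and lyse equal numbers of nucleated cells.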